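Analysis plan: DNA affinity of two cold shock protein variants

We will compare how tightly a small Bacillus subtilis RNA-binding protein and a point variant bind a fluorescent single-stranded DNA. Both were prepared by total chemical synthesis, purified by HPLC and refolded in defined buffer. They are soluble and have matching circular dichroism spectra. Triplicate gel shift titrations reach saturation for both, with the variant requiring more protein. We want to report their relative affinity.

Both proteins were chemically synthesized, so neither has passed through a cell from which it could pick up RNA. With bacterially expressed material, retained host RNA can suppress a DNA shift even after denaturing purification, and unequal carryover could masquerade as an affinity difference. That source is absent here. The existing titrations will therefore be analyzed directly, without a nuclease comparison.

For every lane, we will subtract background and calculate the fraction bound as bound signal divided by the sum of bound and free signals. Each replicate will be fitted to f = P / (Kd + P), where P is protein concentration, provided that the probe concentration lies well below Kd. Otherwise we will use the quadratic binding equation to allow for depletion. Residuals and gel images will be examined for signs of multiple complexes before a single-site model is accepted.

We will report each apparent Kd and the variant-to-parent ratio, with uncertainty calculated from replicate log Kd values. A ratio reliably above one will be read as weaker binding by the variant to this probe in this buffer.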